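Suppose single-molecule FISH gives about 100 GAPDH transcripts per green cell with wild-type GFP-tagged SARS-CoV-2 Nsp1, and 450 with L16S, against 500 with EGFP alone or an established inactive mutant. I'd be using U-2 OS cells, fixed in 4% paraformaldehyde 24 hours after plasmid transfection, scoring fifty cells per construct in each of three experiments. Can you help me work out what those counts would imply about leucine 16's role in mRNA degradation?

Let's follow a GAPDH transcript. It is made in the nucleus, exported, translated and eventually degraded, and we fix and count whatever remains. Stalled translation alone leaves it detectable, and nuclear retention merely moves it within a whole-cell count. Could reduced supply or clustering explain the missing spots? Either would have to account for 400 of 500 copies. GAPDH message is long-lived, so transcription would need to stop early and almost completely, while clustering on that scale would produce conspicuous bright foci. Given Nsp1's established ability to trigger decay, degradation is much the likeliest main cause.

Next we follow the cells into our sample. Untransfected cells are left behind because we score only green ones, but could L16S simply supply too little protein? The tag is on Nsp1, so each scored cell has already shown detectable expression. Active Nsp1 also suppresses its own production from ordinary plasmids, so defective versions tend to accumulate at least as well. Wild type lowers the count fivefold, whereas L16S lowers it about 1.1-fold. In a rough steady-state model, the added decay is four times the basal rate for wild type and a tenth of it for L16S. A shortage would therefore need to be on the order of thirtyfold, which is unlikely among visibly green cells and would be obvious from GFP intensities in the same images.

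Finally, we reach the numbers. Wild type removes about 400 transcripts and L16S about 50, so the mutant retains roughly an eighth of the depletion and sits close to both negative controls. We shouldn't claim residual activity unless that small gap holds across experiments.

We can conclude that leucine 16 is important for Nsp1-driven degradation of GAPDH mRNA, with the serine substitution largely abolishing it. The counts leave open whether the residue acts directly or supports the N-terminal domain's structure, and whether translation inhibition is also affected.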